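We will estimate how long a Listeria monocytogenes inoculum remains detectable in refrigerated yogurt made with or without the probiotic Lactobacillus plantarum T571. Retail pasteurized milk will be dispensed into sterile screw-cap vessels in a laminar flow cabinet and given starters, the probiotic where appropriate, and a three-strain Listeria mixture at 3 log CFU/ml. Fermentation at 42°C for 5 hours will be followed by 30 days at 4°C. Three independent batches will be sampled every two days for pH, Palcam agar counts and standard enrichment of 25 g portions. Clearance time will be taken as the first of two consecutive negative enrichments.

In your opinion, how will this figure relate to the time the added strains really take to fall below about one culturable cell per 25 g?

Standard Listeria enrichment was developed for foods, with dairy products prominent among them. It relies on the diluted sample being near neutral and on stressed cells recovering despite selective agents and competing flora.

Acid carryover is the first concern. A 25 g portion contains roughly 2.5 mmol of lactic acid, against about 15 mmol of basic phosphate in 225 ml of half-Fraser broth, so the mixture starts near neutrality. Continued antagonism in the broth is the second. However, tenfold dilution weakens any inhibitors, salt, selective agents and incubation at 30°C restrain the starters, and the buffer limits acidification by the probiotic.

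Acid injury is the most credible source of false negatives, although the mild primary enrichment is designed to allow repair. Falling from 3 log CFU/ml to one cell per 25 g takes about 4.4 logs, so clearance within 30 days implies an average of at least one log per week. At that rate, recovering only half the survivors would advance the endpoint by about two days at most. A week's error would need roughly 90% to be missed, or a pronounced survival tail. Chance negatives also occur, in about 37% of portions at the threshold, but requiring two in succession limits premature calls.

The figure should therefore approximate the true time reasonably well, usually within one or two sampling intervals, or roughly two to four days, in both yogurts. Palcam counts will turn negative earlier, and batches without two consecutive negatives by day 30 should be reported as not cleared.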